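A plant biologist would naturally assume that an inhibitor works best when given from the start. Yet freshly dissected Arabidopsis embryos can all die on yucasin, which blocks synthesis of the hormone auxin. The deaths are unexplained, and the barren cultures exaggerate how much new embryos depend on auxin.

A parasitologist might similarly favour a long, heavy dose of hydroxyurea to pause division in liver flukes. Division can then fail to restart, possibly through cell death, and true stem-cell genes are rejected for not rebounding. In each field, thoroughness causes harm that is misread.

**Worked case**

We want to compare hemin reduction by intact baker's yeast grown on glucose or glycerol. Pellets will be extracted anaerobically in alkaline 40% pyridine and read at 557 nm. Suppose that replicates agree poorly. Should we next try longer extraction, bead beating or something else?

Both suggestions intensify an already severe exposure, giving injury more room to shape the result. The extractant is the counterpart of the two inhibitors, although here the reading rises. On yeast, 40% pyridine makes ferrous heme accumulate, probably through leakage of cellular reductants. Unequal handling times could explain the scatter, and harsher extraction risks inflating both cultures' activity further.

Try less pyridine instead, since 10–20% gives fairly stable signals even under alkaline conditions. Treat extraction as a surface rinse, using 10% pyridine in 0.2 M NaOH for 1–2 minutes. Spin out the cells promptly, and only afterward adjust the supernatant to 20%.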